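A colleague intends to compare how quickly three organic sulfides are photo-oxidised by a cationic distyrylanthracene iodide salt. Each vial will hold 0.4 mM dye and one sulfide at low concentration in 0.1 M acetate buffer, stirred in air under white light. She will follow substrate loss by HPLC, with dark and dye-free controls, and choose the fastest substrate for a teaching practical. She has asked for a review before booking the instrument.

The plan is sound. The point worth considering with this dye is whether it will be assembled, since its aggregates do the catalysis. At 0.1 mM it is dim and nearly inactive in acetate. At that same concentration in 1 M ascorbic acid it is dissolved, and hydrogen production calls for added sodium iodide.

She is using the iodide salt at 0.4 mM in acetate, however. Under those conditions it assembles unaided and drives photo-oxidation, so extra iodide would be an unnecessary variable. She can follow the usual sequence.

1. Prepare one batch of dye in buffer and divide it among the vials, keeping the final concentrations at 0.4 mM dye and 0.1 M acetate. A common batch keeps preparation differences out of the ranking.

2. Add each sulfide at the same starting concentration, with three replicate vials per substrate.

3. Set up a foil-wrapped vial and an illuminated dye-free vial for each sulfide. These reveal losses from dark reactions, evaporation and direct photolysis.

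4. Take a starting sample, then illuminate all the vials with equal stirring, temperature and access to air. Rotate their positions if the lamp is uneven.

5. Withdraw aliquots at fixed times and shield them from light. Dilute them in a suitable HPLC solvent and clear any particles before injection, checking with a standard that this treatment recovers the sulfide.

6. Convert peak areas to concentrations using a calibration for each compound. Look for a product peak that grows as the substrate falls, to confirm that the loss reflects a reaction.

7. Fit the early, linear part of each time course, correct for losses in the controls, and compare the mean rates with their spread.

She should book the instrument, run the mixture as written, and take the sulfide with the highest reproducible corrected rate into the practical.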